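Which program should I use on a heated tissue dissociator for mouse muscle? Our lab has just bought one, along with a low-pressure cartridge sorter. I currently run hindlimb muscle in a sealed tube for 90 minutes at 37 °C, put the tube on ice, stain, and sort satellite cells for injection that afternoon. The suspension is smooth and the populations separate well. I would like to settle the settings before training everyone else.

Program two gentle 20-minute runs, and inhibit p38 and JNK from dissection onwards. Digestion switches on these stress kinases within 40 minutes, pushing satellite cells towards activation and death. Neither icing the tube afterwards nor sorting gently undoes that.

On the day, add inhibitors from DMSO stocks. Below, 1× means 10 µM SB202190 for p38 plus 2.5 µM SP600125 for JNK. The pair protects better than either drug alone.

1. Dissect into HBSS containing 0.2% BSA, antibiotics and 0.1× inhibitors.
2. Mince in 2 mg/mL collagenase A, 3 mg/mL dispase II, 10 µg/mL DNase I, 0.4 mM CaCl₂ and 5 mM MgCl₂, with 1× inhibitors.
3. Run for 20 minutes at 37 °C, mixing gently every 10 minutes.
4. Open the tube, let the pieces settle, and draw the upper phase into ice-cold HBSS/BSA with 1× inhibitors. Run the pieces for 20 more minutes in fresh mix.
5. Combine the fractions, strain at 40 µm, and spin for 10 minutes at 300 × g.
6. Lyse red cells for 10 minutes with 1× inhibitors, then wash with 0.1×.
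7. Stain on ice for 45 minutes. Sort live cells that lack lineage markers and SCA1 but carry CD34 and α7-integrin. The staining, cartridge and collection buffers all need 1×.

Before training anyone, run a DMSO-only tube alongside. Treated cells should show less phospho-HSP27 and phospho-c-JUN when digestion ends, better viability and yield, and brighter CD34. After sorting, look for more Pax7 and Calcr RNA, less Myod1 and Cdkn1a, and roughly twice as many divided cells at 48 hours. Fos induction and an early fall in PAX7 protein will happen regardless.

If your machine releases too few cells, try several durations and keep the shortest that suffices. Evidence for better engraftment is limited, so inject cells from both tubes at first.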